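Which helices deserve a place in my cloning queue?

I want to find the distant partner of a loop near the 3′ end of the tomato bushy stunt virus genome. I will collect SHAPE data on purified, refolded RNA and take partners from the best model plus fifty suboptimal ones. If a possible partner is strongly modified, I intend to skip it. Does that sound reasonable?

That shortlist could leave out the true partner. In this RNA, refolded without protein, SHAPE-directed models miss some functional distant pairings, and suboptimals don't bring them back. Part of the reason is that some pairings are largely unformed in the tube, so a functional strand can be highly reactive.

Fold once with your data and once without, with otherwise identical settings and unlimited pairing distance. Combine the long-range helices from both best structures, expecting only partial recovery. Keep the strongly modified or differently paired candidates, and queue two disruptive mutants and their compensatory double for each.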